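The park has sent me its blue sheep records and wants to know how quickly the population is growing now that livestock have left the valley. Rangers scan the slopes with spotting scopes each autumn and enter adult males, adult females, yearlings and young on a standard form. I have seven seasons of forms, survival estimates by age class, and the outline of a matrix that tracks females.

I should divide young by adult females plus all yearlings, then apply that ratio, R, to modeled adult females once and yearling females twice. Female young are then 0.5 × R × (A + 2Y), where A and Y are those two groups in the same autumn as the young.

My reason is that distant yearlings of either sex can pass for adult females. A box on the form doesn't tell me how many did, and the share may shift every season. Young per recorded female would be low by an unknowable amount. Pooling makes the dilution something I can reverse, with the second Y standing in for yearling males. It makes no claim that yearlings reproduce.

With survivals SL, SY and SA for young, yearlings and adults, my top row becomes [R × SL, 0.5 × R × SY, 0.5 × R × SA], using the following autumn's R. The first entry is doubled because those young will be yearlings by then.

I'm assuming that rangers encounter equal numbers of male and female yearlings. Young hidden behind rocks will still be missing.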